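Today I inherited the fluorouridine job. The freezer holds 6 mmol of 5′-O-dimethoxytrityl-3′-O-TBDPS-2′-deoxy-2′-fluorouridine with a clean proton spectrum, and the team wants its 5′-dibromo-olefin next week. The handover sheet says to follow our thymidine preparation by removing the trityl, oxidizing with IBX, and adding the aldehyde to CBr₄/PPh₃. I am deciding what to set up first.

Good thymidine yields do not predict how this uridine behaves. Left unprotected, it can end up largely as a polar byproduct that forcing will not convert. The base may be trapping the aldehyde, though I cannot call that settled. My first reaction will therefore be N3 benzoylation, while the trityl still covers the alcohol. That takes 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine in room-temperature pyridine for 3–4 hours. After detritylating, I will confirm the NH is absent and pilot the oxidation and olefination, anticipating about 50% across the pair.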